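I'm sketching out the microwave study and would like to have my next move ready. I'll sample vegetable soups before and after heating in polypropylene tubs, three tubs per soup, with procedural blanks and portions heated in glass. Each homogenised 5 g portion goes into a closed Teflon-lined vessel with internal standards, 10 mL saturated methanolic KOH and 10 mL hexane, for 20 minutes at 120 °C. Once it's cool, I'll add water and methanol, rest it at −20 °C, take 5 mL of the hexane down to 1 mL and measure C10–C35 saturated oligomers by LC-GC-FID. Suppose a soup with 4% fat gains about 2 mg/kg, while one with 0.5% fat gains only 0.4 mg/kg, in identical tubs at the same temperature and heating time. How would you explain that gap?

Let's start at the tub wall. Polypropylene contains branched saturated oligomers that diffuse faster when hot and are barely soluble in water. In a lean soup, the liquid beside the wall has little capacity for them, so transfer slows. Fat droplets and films take them up and keep the gradient steep. We have eight times the fat and five times the gain, or about 50 and 80 mg per kg of fat. That less-than-proportional rise is reasonable as diffusion out of the plastic begins to limit supply.

Could our extraction create the gap? The richer portion holds only 0.2 g of fat, which that excess of KOH should readily saponify, while the hydrocarbons survive and enter the hexane. We would need a fivefold recovery difference that escaped the internal standards, which is implausible. Concentrating the extract can lose some of the lightest oligomers, but with the fat removed, both soups should lose them similarly.

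Could we be counting something else? FID also responds to plant alkanes and mineral oil, which may be more abundant in an oily soup. However, those are already present before heating and in the glass portions, while the blanks cover laboratory contamination. They could make the 0.4 mg/kg figure less precise, but are unlikely to create a 1.6 mg/kg gap. Fat at the wall might also run hotter than the bulk soup, but in these mostly aqueous samples at matched temperature, that is probably secondary.

So we would explain the gap as greater migration of polypropylene oligomers into the fattier soup, because fat is a much better sink for them. Our next move is to take one soup base, adjust it to 0.5, 1, 2 and 4% fat with a hydrocarbon-checked oil, and heat it identically. That separates fat from other recipe differences, and we should see the characteristic polypropylene oligomer clusters grow with fat content.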